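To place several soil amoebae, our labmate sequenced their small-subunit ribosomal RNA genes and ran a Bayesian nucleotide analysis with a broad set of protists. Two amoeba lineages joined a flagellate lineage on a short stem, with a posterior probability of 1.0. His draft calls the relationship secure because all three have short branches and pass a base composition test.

Neither reason secures it. The composition test speaks only to compositional bias, and short branches can themselves produce a grouping. When faster relatives are pulled together elsewhere, slow sequences remain united by bases they never changed.

The revision needs a divergence ranking that does not depend on this topology. Tally each sequence's unique changes at positions constant in all but one or two taxa. Then make 100 random sequences with the alignment's length and average base frequencies. Add each alone, run parsimony with 20 random addition orders, and note where it lands, since such sequences favor divergent branches.

Most importantly, discard taxa or groups receiving 5% or more and start again, roughly four times, because the worst branches conceal moderate ones. Compare ranks once few taxa remain. Finish with each lineage's slowest representative.

If his three lineages stay lowest on both measures, the draft should say that the node cannot be told from an artifact and needs other genes. These diagnostics rest mainly on experience with one protein, and they cannot disprove a relationship.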